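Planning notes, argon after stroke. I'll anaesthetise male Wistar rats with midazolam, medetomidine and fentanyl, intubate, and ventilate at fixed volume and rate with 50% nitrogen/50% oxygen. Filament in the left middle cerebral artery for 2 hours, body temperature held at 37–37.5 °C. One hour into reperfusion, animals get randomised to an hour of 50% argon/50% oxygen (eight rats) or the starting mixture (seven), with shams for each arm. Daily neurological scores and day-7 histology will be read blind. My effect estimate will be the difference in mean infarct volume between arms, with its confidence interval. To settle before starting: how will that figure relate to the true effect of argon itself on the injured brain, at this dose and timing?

Randomisation comes after occlusion and the first hour of reperfusion, so the initial injury should differ between arms only by chance. Both arms share the anaesthetic, oxygen fraction and time on the ventilator. Temperature control prevents cooling from passing for protection during treatment, and the outcomes are read blind.

Could swapping the gas change ventilation enough that I end up measuring an effect of blood gases? That would need a sustained difference in arterial carbon dioxide or oxygen content. The argon mixture is roughly 20% denser and 10–15% more viscous, which will raise airway resistance a little. At fixed volume and rate, though, this costs slightly more inflation pressure while leaving alveolar ventilation, and therefore carbon dioxide, essentially unchanged. With 50% oxygen and healthy lungs, haemoglobin will be almost fully saturated in both arms, so a small shift in oxygen tension would barely alter delivery to the brain. Neither route should move infarct volume appreciably, and I can attribute a systematic difference between arms to argon.

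Precision follows from the group sizes. With eight and seven rats, the standard error of the difference is about 0.52 times the between-animal standard deviation, giving a 95% interval of about 1.1 standard deviations either side. If the standard deviation is, as a rough illustration, 30% of the control mean, the interval will extend about a third of the control infarct volume in each direction. A modest real benefit could therefore come with an interval that includes zero.

The difference in mean day-7 infarct volume should be an essentially unbiased estimate of argon's own effect at this dose and timing. It may fall above or below the true value by chance, and the confidence interval will express that uncertainty.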